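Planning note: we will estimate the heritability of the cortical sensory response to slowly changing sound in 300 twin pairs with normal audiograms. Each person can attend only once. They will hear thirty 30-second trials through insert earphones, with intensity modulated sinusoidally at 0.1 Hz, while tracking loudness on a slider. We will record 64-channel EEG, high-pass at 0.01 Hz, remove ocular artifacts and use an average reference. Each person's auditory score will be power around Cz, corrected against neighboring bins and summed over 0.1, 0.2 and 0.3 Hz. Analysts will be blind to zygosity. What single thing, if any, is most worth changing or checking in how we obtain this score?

We want power at Cz to measure auditory cortex, so we need the slow signal to survive recording, to stand out from noise, and to have no other source following the same rhythm.

The 0.01 Hz high-pass sits a decade below the fundamental, so we keep the signal. Sweat and electrode drift are large here, but are mostly unrelated to stimulus phase, and we have ninety cycles and a neighboring-bin correction to help. Ocular artifacts are addressed, and insert earphones limit electrical pickup.

Now we ask what else happens every ten seconds. Each participant moves a slider up and down in time with the sound. Its position follows 0.1 Hz, its speed peaks twice per cycle, giving 0.2 Hz, and uneven movements add further harmonics. Preparing and executing those movements produces slow potentials over motor and supplementary motor cortex, right around Cz. We could therefore obtain a strong score with no auditory contribution at all. Neighboring bins cannot remove activity concentrated at our chosen frequencies, and more trials only measure it more precisely.

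The twin design does not rescue us. If identical twins are more alike in movement size, timing or tracking strategy, we will count that as sensory heritability, however well we blind the analysts. Nor can we reliably regress out the slider afterward, because its trace is nearly collinear with the sound envelope and we would remove the auditory response with it. With one visit per person, the separation has to be built into the recording.

As planned, we run a serious risk of estimating the heritability of tracking behavior and calling it sensory. We should take the slider out of the thirty scored trials and record them with participants listening, eyes fixed and hands still, collecting any loudness tracking in a separate block afterward.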